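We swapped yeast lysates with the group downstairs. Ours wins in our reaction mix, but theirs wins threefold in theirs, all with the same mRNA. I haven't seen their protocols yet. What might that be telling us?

Most likely each mix has been tuned to its own lysate, and neither lysate is simply better. My first bet is magnesium, followed by potassium. Lysate often makes up a third to half of the reaction, so its buffer supplies much of the salt. If one is stored in 2 mM magnesium and the other in 5 mM, swapping them at half the reaction volume shifts the final concentration by 1.5 mM, which can easily cost threefold.

The next possibility is the energy system. A mix running on glucose or fructose bisphosphate needs the lysate's own glycolytic enzymes and cofactors, whereas creatine phosphate with added kinase asks much less of it. Desalting probably removes small molecules that glycolysis needs, so, at least in Pichia, fructose bisphosphate can win in crude lysate and lose in a desalted one.

Ask for their mix recipe, lysate buffer, lysate fraction and desalting method, if any, then add up the final salts in all four combinations. Compare nucleotides and phosphate too, since they bind magnesium. That may settle it on paper.

At the bench, run all four combinations together at matched lysate protein, with one mRNA batch, varying magnesium in 0.5 to 1 mM steps to about 2 mM either side of the usual level. You will need mixes made without magnesium to go downwards. Then try potassium 40 mM either side at the best magnesium. If the lysates peak at similar yields but different concentrations, it was the salts. If one still lags in a particular mix, swap just the energy components. Failing that, pass both lysates through G-25 into the same buffer and compare them on creatine phosphate with kinase, which tolerates desalting. Any remaining difference points to their enzymes or translation machinery, and so to strain, harvest or lysis.

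Take a few time points, since a fast start and a long run can give different winners. Compare absolute yields as well, because if their pairing beats yours outright, it may be worth adopting both their prep and their mix.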